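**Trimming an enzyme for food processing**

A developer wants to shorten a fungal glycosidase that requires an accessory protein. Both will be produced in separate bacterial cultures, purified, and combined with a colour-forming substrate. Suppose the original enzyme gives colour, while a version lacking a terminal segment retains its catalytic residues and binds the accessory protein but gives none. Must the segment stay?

Co-express the shortened enzyme with its accessory protein before deciding. Purify them together and assay beside the mixed proteins, keeping strain, induction, enzyme concentration and partner excess alike. Check contamination with a co-expressed, catalytically dead mutant.

Binding and a working parent enzyme cannot settle the matter. Made in E. coli, the tailless ExoS catalytic domain binds added 14-3-3β without becoming active, but works after co-expression. The effect is known for that truncation, so the glycosidase needs testing. If genuine activity appears only with co-expression, keep the shorter candidate and prepare it that way.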